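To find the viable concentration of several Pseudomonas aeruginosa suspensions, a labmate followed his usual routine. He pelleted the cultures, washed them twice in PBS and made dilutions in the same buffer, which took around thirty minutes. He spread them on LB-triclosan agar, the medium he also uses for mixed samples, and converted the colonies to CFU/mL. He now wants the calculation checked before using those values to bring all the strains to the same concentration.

Correct arithmetic will not make these titers reliable. PBS exposure of that length can cost P. aeruginosa roughly a quarter to three quarters or more of its colonies on LB-triclosan, even though the cells remain viable. Strains are affected unequally, so his matched suspensions could contain different numbers of live cells. Density seems to influence the loss too, which rules out a single multiplier.

He should repeat the preparation with LB broth for every wash and dilution, keeping it cool and moving quickly to limit growth. If the cells must be in PBS, he should count on Vogel–Bonner minimal agar without triclosan, which also provides selection for mixed samples. Plain LB agar is enough for pure cultures. CFU/mL is colonies × dilution factor ÷ plated mL, and successive dilutions should differ about tenfold.

Only one laboratory's work supports this, so he should verify it. For three independent cultures per strain, he can handle cells in each liquid with his normal timing and temperature, then divide selective counts by plain LB counts. He should adopt a pairing that gives about one.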